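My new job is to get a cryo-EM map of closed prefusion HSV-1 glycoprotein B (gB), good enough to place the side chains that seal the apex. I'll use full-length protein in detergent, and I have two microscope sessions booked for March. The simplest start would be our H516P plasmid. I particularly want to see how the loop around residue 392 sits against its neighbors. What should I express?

The plasmid matters more than anything I'll do at the microscope. H516P is called prefusion-stabilizing, but in full-length, detergent-solubilized gB it traps the open, primed trimer. I'd spend both sessions imaging a cracked apex. N511P does the same, so both prolines are out.

Wild type is already about three-quarters or more closed. The S392C/A527C disulfide, without a proline, would make the sample uniformly closed, but it distorts the very loop I care about. That settles it in favor of wild type.

I'll express residues 31–904 in Expi293F cells with a signal peptide and an N-terminal 3×FLAG tag, then extract in 1% DDM/CHS at pH 8.0 for 2 hours at 4°C. The tethering helix around residues 90–105 must stay intact, because disrupting its binding face gives only postfusion particles.

I should budget for roughly a tenth of the particles being open and another tenth postfusion. I'll subclassify the prefusion-like ones in 3D, compare each class with the closed and open wild-type models, and build my loop from the class with straight, tightly bundled helices and a sealed apex.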